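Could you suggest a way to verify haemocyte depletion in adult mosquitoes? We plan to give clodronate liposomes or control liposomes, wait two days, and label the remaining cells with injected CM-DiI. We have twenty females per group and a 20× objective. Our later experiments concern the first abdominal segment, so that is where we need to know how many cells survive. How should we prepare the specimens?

Your evidence will be a failure to see cells, in a place that is hard to open without tearing its surroundings. Torn tissue can soak up a marker that ordinarily leaves it dark. Anything lost in the resulting glare is then scored as absent.

Segment one adjoins the flight muscles, whose fibres take in CM-DiI when dissection disrupts them. A dorsal wall mount would undercount both groups, and could hide the few survivors in treated females altogether. You might then build your later experiments on a segment that you wrongly believed to be empty. Controls wouldn't rescue that claim, since they can't tell you what is hidden in a treated animal.

Leave the thorax and abdomen uncut, and look through the dorsal cuticle. Use about 75 µM CM-DiI and 0.75 mM Hoechst 33342 in PBS, injected well away from segment one, followed by 20 minutes at 27°C. Immobilise the mosquitoes with cold, position them back upwards with the wings clear, and count straight away without compressing the thorax. Apply identical anatomical boundaries to both groups. Since very deep cells can escape this view too, report the result as haemocytes visible in the intact first segment.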